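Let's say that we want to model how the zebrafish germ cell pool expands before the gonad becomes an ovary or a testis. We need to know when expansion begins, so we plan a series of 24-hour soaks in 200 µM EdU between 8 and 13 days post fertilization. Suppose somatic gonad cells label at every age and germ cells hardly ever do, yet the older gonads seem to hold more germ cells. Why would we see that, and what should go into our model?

If you entered those negatives as zero proliferation, you could build in a resting period that never existed. EdU immersion at these ages can leave multiplying germ cells unlabeled. The bright soma tells you that EdU entered the larva and that detection worked, and it says nothing certain about germ cell division.

Why does it happen? We don't know. Perhaps germ cells incorporate EdU poorly, or perhaps the exposure stalls their replication. You therefore cannot assume that raising the dose will rescue the experiment.

Results also differ from lab to lab, so begin by testing your own protocol. Treat about ten wild types from day 10 to day 11, keep vehicle-only siblings, and stain for EdU, the germ cell marker Vasa, and phospho-histone H3, or pHH3. Count germ cells in untreated siblings on days 10 and 12. If the count rises and germ cells don't label, your assay is missing proliferation.

Next, get the measurement that the model most needs, which is growth itself. In unexposed larvae, count germ cells through whole gonads on days 8, 10, 12 and 14, using optical sections 5 µm apart.

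Then add independent evidence of division. Fix unexposed larvae in 4% paraformaldehyde overnight at 4°C, stain for Vasa, and detect pHH3 with an HRP-conjugated secondary and tyramide, including a no-primary control. Score germ cells whose whole nucleus has signal. This can mark roughly half of wild-type germ cells on day 10, and far fewer on day 8, so match ages carefully. That percentage is a relative index, and you must not enter it as a division rate.

Now you can decide. Should germ cells label reliably after all, keep EdU, reducing the exposure if it depresses their pHH3 or numbers. Where counts are flat and pHH3 is scarce, the pause may be real, so test again at a stage with clear growth. Where numbers rise and only soma labels, fit the model to the counts and use pHH3 as supporting evidence.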